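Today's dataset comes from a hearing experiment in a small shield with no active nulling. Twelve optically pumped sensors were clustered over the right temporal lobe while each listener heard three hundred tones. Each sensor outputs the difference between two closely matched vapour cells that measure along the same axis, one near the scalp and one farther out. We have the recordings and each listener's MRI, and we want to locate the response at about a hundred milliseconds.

Fields from distant sources are nearly uniform across a small sensor cluster. Ordinary magnetometers register those fields in full, and in a passive shield plenty can survive reference regression. That is when homogeneous field correction, which subtracts the best-fitting uniform field, can be worth losing about half the sensor amplitude.

But consider what our sensors output. A uniform field appears equally in both cells and cancels in the difference. These are gradiometers, so the interference that the correction targets has already been rejected. Whatever our channels still share may well include brain activity, and we have no reason to project it away as a uniform field.

We therefore proceed normally. We filter, remove bad channels, cut epochs and average. We estimate noise covariance from the prestimulus intervals and compute a minimum-norm map, using a lead field that models the difference between the cells. Then we measure the peak against baseline variability, and confirm that the maximum lies near auditory cortex, somewhere the array has good sensitivity.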